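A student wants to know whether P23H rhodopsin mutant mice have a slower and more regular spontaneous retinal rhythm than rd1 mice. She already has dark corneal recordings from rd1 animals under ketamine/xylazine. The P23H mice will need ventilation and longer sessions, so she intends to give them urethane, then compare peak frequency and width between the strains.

**1. Why could her plan mislead her?**

Urethane can itself make a rhythm slower and more regular. In rd1 it yields a peak near 7-8 Hz, roughly 1 Hz wide, whereas ketamine/xylazine yields 10-15 Hz, about 5 Hz wide, matching isolated retina in frequency. She could mistake a drug effect for a strain difference.

**2. What should she do instead?**

She should give both strains intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), with 10% ketamine top-ups starting within the hour and no benzodiazepines. Ventilation does not cause the shift. Gradually slowing it to 60 breaths per minute on oxygen, with gas exchange monitored, separates breathing from the roughly 5 Hz P23H rhythm. Any paralysis requires surgical anaesthesia, a proven top-up schedule and continuous heart rate monitoring.

**3. What should she compare?**

She should fit log spectra with an aperiodic background plus Gaussians and compare centres and widths (2.355 standard deviations). Urethane's effect is known from only a few rd1 animals, so its size in P23H would need measuring within that strain.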